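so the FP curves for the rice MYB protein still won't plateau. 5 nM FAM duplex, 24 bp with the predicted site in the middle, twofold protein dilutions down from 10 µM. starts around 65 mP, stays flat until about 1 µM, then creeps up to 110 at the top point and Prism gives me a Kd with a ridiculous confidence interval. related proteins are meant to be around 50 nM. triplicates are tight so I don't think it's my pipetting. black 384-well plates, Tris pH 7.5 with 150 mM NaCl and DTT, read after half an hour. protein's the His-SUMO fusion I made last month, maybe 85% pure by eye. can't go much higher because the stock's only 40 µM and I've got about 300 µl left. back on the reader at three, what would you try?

I'd drop the salt first. At three, run 50 and 150 mM NaCl side by side, with 0.01% Tween-20 in both to limit sticking. Add a scrambled or unrelated FAM duplex if you have one, since that late rise could be nonspecific binding or aggregation. Don't go higher in protein or trust the current Kd.

Spin the stock hard for 10 minutes and check its spectrum. An A260/280 near 0.6 is fine, while 1 or above suggests bacterial nucleic acid is occupying the protein. If it's high, treat 30 µl with DNase-free RNase A (20 µg/ml, 30 minutes), spin again and compare with mock-treated protein. Include wells with just RNase and probe, since RNase A can bind DNA. Titrate down from 5 µM in duplicate 20 µl wells, which costs about 12 µl of stock per series, and count the salt it brings along.

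If you have Ulp1, cleave 40 µl now for an hour at room temperature and run that too, in case SUMO obstructs binding. Reanneal the probe with a 1.2-fold excess of unlabeled strand, as leftover labeled single strand won't bind properly.

If any of these gives a plateau, confirm specificity with unlabeled wild-type and mutant competitors. If the ratio is high, clean up on heparin or by anion exchange, or reprep with nuclease and a 1 M NaCl wash. Do that even if RNase didn't help, since it can leave nucleic acid bound or precipitate the protein. If nothing helps, try a published site for the closest relative. Binding there means your predicted site is the problem, while failure points to inactive protein or an incomplete MYB domain.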